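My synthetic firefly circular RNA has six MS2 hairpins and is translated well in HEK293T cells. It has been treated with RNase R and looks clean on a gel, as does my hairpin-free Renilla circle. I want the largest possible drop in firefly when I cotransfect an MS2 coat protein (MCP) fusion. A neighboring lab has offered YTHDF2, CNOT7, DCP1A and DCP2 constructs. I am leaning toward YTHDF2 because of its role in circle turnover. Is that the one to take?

What a protein does when tethered is poorly predicted by its catalytic substrate. CNOT7 and DCP1A can each suppress a synthetic circle's output by over 90% without any tail or cap to act on, so take those two. YTHDF2 is likely to remove less than half, though that expectation comes from circles made inside cells. Do not swap DCP1A for DCP2, because members of one complex can behave very differently.

Seed 20,000 cells per well of a 96-well plate. The following day, add 75 ng of capped, tailed effector mRNA and 12.5 ng of each circle. After 48 hours, calculate (firefly/Renilla with effector) ÷ (firefly/Renilla with Flag-MCP). You should get around 0.1 or below, but the evidence covers just one luciferase system, so test both.

Make sure repression needs the hairpins and leaves raw Renilla steady. Catalytically dead CNOT7 still represses, which rules it out as a negative control. Finally, report reduced expression unless junction-spanning RT-qPCR also shows loss of the circle.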